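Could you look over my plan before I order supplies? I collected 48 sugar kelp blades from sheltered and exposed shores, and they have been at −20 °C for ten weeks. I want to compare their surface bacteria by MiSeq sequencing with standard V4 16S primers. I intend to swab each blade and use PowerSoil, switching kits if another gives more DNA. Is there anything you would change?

Chloroplasts have their own 16S genes, so host DNA in your extract competes with bacterial DNA for reads. Swabbing breaks the kelp's surface cells and picks up that DNA. I would wash the bacteria off and collect them intact, which remains possible after freezing.

1. Thaw the blades, discard holdfasts and growth zones, and cut 1.5–5 g from each into evenly sized pieces.
2. Submerge them in sterile phosphate-buffered saline with 1% BFR Peroxyvir. Its detergents and enzymes loosen biofilm that plain buffer leaves behind. Test any substitute, because DNA from burst bacteria will not pellet.
3. Shake at 180 rpm and 25 °C for two hours.
4. Spin at 300 × g for 15 minutes and transfer the supernatant, leaving the kelp debris.
5. Spin that liquid at 10,000 × g for 10 minutes at 4 °C and keep the pellet.
6. Extract with QIAamp Fast DNA Stool. It uses no beads, whereas bead-beating kits like PowerSoil tend to bring more chloroplast reads.

Please don't choose by yield. Kelp is rich in alginate, which inhibits PCR, so a clean extract you can barely quantify may sequence better than a concentrated one.

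Before committing all 48 blades, try triplicate pieces, with bead-free GeneJET Genomic and your original plan for comparison. Inspect SYTO9-stained surfaces before and after washing if the kelp's fluorescence allows. Amplify each extract undiluted, at 1:10 and at 1:100, and purify further if only dilutions work. Sequence reagent blanks, because contaminants matter more at low yield.

Choose by bacterial read count, the share of taxa found in every replicate, and the chloroplast fraction, f. Order your desired bacterial depth divided by (1 − f), provisionally allowing about a tenth for chloroplasts.

Support for this approach is narrow and doesn't establish which profile is truest. Recovery methods shift abundances, so treat both shores identically.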